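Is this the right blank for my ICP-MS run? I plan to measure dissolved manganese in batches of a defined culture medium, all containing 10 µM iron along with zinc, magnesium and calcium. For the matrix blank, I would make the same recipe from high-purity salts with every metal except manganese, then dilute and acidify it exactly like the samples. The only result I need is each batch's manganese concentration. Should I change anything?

Your counts at mass 55 come from manganese plus background from the instrument and matrix, and the blank estimates that background. It therefore needs to match the samples, iron included.

Iron in a manganese-free recipe becomes a problem when you score growth: as little as 1 µM hides the defect of the manganese-sensitive Staphylococcus aureus ΔrsaC mutant. You are measuring a concentration, so there is no phenotype to rescue, and removing iron would only spoil the match. Keep the iron, prepare the blank as you described, and run it with your samples.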